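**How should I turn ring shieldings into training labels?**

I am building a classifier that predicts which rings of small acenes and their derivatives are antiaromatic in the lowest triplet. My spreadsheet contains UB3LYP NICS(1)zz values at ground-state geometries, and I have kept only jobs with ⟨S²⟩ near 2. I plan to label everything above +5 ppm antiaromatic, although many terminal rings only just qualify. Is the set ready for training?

**Best answer:** Your classifier could learn the functional's bias. Even with clean spin, UB3LYP overshoots full π-space CASSCF by roughly 10–30 ppm for small acene triplets, so those terminal rings may be nonaromatic.

Relabel using CASSCF-GIAO with all valence π electrons and orbitals active wherever you can afford it. Elsewhere, add UHF-GIAO with matching geometry and basis, as it usually errs oppositely. Keep labels that agree, and mark modest values straddling zero as probably nonaromatic. Don't simply move your cutoff, because the offset varies and is poorly established for larger molecules.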